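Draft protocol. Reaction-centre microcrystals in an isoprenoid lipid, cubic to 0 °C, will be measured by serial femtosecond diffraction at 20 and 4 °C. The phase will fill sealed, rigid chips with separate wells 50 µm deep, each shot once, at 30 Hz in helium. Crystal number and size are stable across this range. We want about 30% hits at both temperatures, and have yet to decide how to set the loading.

Comments. One loading serves two temperatures only if the beam crosses the same depth of sample at each. With an injector it may not: cold cubic phase, probably being stiffer, can extrude wider and form lumps under the pulses, about doubling hits while reducing the fraction indexed. That requires a free stream able to thicken. Here the wells set the depth and nothing flows into the beam, so a single ordinary calibration applies.

1. Measure the hit fraction H on a test chip at 20 °C.
2. Calculate mean crystals per shot as −ln(1 − H).
3. Scale the crystal concentration to bring this to 0.36, which gives 30% hits.
4. Fill the chips for both temperatures from that mixture.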